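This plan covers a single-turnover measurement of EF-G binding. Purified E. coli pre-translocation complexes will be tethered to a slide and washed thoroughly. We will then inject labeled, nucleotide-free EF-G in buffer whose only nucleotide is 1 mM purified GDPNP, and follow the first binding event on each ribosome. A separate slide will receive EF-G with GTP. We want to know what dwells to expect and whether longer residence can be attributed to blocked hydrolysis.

A complex that ends independently of free nucleotide has the same lifetime whatever the nucleotide mixture. That condition fails when EF-G on E. coli ribosomes sees GDPNP and GTP together. Stalls can then grow several times longer as the analog's share rises, probably because GTP rescues the bound factor by replacing the analog.

Our analog slide contains no GTP, and each ribosome is followed for one turnover. Rescue by GTP cannot occur, so the usual interpretation applies and no series of ratios is needed. We expect brief visits on the GTP slide and much longer residence with GDPNP.

The analysis will proceed as follows.

1. We will measure the dye's bleaching lifetime under the imaging conditions, since bleaching makes long residence look shorter. If dwells come close to it, we will first try lowering the illumination, aiming for a bleaching lifetime about ten times the longest expected dwell.

2. We will time each event from the appearance of EF-G fluorescence to its loss. We will inspect long events for gaps, which could indicate that one protein replaced another.

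3. We will retain events cut off by the end of the movie as censored observations. Discarding them would remove the longest dwells preferentially.

4. We will fit each slide by maximum likelihood. For a single exponential, the lifetime is the total observed bound time, including censored events, divided by the number of events seen to end. If there is also a distinct population of brief visits, we will fit two exponentials with free lifetimes and fractions.

5. We will report the lifetimes with their confidence intervals, the nucleotide concentration and the bleaching lifetime. A value still limited by bleaching will be given as a lower bound.

If residence is clearly longer with GDPNP than with GTP, we will conclude that blocking hydrolysis delays EF-G release.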